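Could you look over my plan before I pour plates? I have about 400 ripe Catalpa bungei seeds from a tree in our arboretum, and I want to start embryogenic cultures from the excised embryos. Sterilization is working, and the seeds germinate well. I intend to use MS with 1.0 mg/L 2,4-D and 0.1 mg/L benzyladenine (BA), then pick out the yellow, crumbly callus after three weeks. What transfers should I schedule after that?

Mature Catalpa bungei embryos tend to form only brown callus on 2,4-D with little cytokinin, and it dies on subculture. The tissue you want is green and compact, and it becomes embryogenic two media later.

Change your induction medium to MS with 1.5 mg/L BA, 0.2 mg/L naphthaleneacetic acid (NAA), 3% sucrose and 0.3% Phytagel, at pH 5.6–5.8. Plate whole embryos in darkness at 25°C, separating the cotyledons, hypocotyl and plumule once they emerge. Expect green callus on roughly half by day 20, and subculture every three weeks.

Move that callus to DKW with 2.0 mg/L BA, 1.0 mg/L zeatin and 0.1 mg/L NAA, under 16-hour days. Transfer whatever turns yellow-green to 1.5-strength MS with 1.5 mg/L BA, 0.2 mg/L zeatin and 0.1 mg/L NAA. Do not skip this return to MS, since embryogenic tissue is unlikely on DKW.

The evidence covers one genotype, so try 1.0, 1.5 and 2.0 mg/L BA at induction on your seed. Count each callus color separately, and confirm that your preferred treatment produces embryos.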